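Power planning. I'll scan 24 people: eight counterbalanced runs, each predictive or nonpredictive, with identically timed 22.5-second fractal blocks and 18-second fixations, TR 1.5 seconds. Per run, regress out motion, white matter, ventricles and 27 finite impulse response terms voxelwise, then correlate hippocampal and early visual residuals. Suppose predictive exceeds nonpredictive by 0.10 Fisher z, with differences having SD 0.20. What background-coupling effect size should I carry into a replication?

The main thing that could inflate your estimate is shared stimulus drive surviving the regression, so I checked whether the model runs out before the response does. Your 27 terms at 1.5 seconds span 40.5 seconds, exactly one block plus fixation. The main haemodynamic response subsides roughly 10 to 15 seconds after offset, and any undershoot spilling into the next block repeats with the cycle and is largely absorbed. Because you fit each voxel and run separately, condition differences in mean response shape or amplitude are removed too.

Block-to-block variation around that mean does survive. However, to add 0.10 to a modest correlation, it would need to supply roughly an extra tenth of the residual variance in both regions, shared between them and specific to predictive runs. With identical timing and typically weak hippocampal responses to fractals, that seems unlikely.

The regression also uses up data. If a run held six blocks, you would spend about 35 regressors on 162 volumes, leaving roughly 125 degrees of freedom before autocorrelation. That cost is equal across conditions, and the resulting noise is already in your SD.

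Carry forward a paired effect size of dz = 0.10/0.20 = 0.5, interpreted as a difference in background coupling. With a two-sided alpha of 0.05, 24 people give about 65% power, 34 give 80%, and 44 give 90%, assuming the same scan time per person. An estimate from 24 people has a rough 95% interval of 0.1 to 0.9, so if you want a cushion, about 52 people would give 80% power at 0.4.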